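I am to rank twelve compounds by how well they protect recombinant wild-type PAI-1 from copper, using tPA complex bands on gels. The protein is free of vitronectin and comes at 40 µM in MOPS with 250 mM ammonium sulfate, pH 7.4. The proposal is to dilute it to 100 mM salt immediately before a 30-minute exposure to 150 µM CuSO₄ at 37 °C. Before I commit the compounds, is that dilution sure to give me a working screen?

No, it isn't sure to. Sensitivity probably returns once the high salt is removed, but immediate recovery on dilution hasn't been established.

I do need the lower salt. In 250 mM ammonium sulfate, copper inactivation is suppressed, and halving activity takes more than 1 mM copper instead of roughly 150 µM. My unprotected control would barely be damaged, leaving a good compound nothing to rescue. The reason for the suppression is unknown, so I can't argue from mechanism that it will lift instantly.

First I need to get the salt right. Going from 40 to 4 µM protein carries in 25 mM ammonium sulfate. The other components must supply 75 mM, for a final buffer of 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4.

Next I'll test 0, 20, 150 and 1000 µM copper in storage buffer and after dilution, with 4 µM protein throughout. Copper lowers the pH, so I'll readjust the solutions with NaOH before adding protein. Each tube gets exactly 30 minutes at 37 °C, then equimolar tPA. I'll subtract gel background and divide each complex band by the incubated copper-free control for its own buffer. At low salt I expect to lose about a quarter of the activity even without copper, and I mustn't count that as copper damage.

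If only the diluted sample responds, I'll try diluting just before each challenge. If neither responds, I'll look for chelators carried over from purification.

Once I have a response, I'll run zero and 5–1000 µM copper in the final screening buffer, including the compounds' solvent, and read off a dose that halves activity. Each compound will be tested with and without that dose, with equal ammonium and fixed timing.

The compounds stay in the freezer until diluted, unprotected PAI-1 shows a clear copper response.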